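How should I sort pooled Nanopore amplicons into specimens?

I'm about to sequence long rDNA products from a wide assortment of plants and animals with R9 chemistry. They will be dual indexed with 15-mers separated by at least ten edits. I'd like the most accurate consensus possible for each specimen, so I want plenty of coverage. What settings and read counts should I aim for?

Best answer: Insist on both indexes, with no more than two edits apiece. You could triple your coverage by allowing four, but samples then mix, even with those indexes, and consensus calling won't rescue you. Plant error can go from about 0.2% to 2%. Three edits is the ceiling, once you've confirmed that it raises neither misassignment nor error against references. Treat 30 filtered reads as the minimum, aim for 100 or more, and subsample deep specimens to see where accuracy plateaus. If you need more coverage, sequence more.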